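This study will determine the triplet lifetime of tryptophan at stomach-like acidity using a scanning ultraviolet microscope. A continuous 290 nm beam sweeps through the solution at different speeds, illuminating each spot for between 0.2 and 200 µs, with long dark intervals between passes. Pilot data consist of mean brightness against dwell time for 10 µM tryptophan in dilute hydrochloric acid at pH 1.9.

The pilot data will be excluded from rate estimation. Dwell time acts as an excitation pulse width, and unbuffered acidic tryptophan gains fluorescence between about 0.5 and 10 µs, probably through light-driven deprotonation. A dark-state fit would therefore understate or miss the triplet.

All definitive samples will contain 40 mM HEPES, adjusted to pH 1.9. At this pH, the proton exchange rate is approximately 0.8×10⁶ s⁻¹ + 0.8×10⁹ M⁻¹s⁻¹ × [HEPES]. The addition thus shortens exchange from about a microsecond to about 30 ns, well below our shortest dwell, despite HEPES being outside its normal buffering range.

To verify this on our microscope, we will scan 0, 5, 20, 30 and 40 mM solutions at full power and require the last two curves to agree within noise.

Scans at several powers will then be fitted jointly with triplet, radical and slower dark states, accounting for the beam profile. Triplet relaxation equals the build-up rate plus the decay rate kt. We will report 1/kt as the lifetime.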